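Dear Ines,

When a measurement responds to something besides its target, groups that differ in that something seem to differ in the target.

In older people, low spinal fluid protein can accompany scans suggesting damaged white matter. Enlarged brain cavities may contribute to both, by diluting the protein and letting fluid contaminate the image.

Likewise, one lung cell line can seem slower than another at transporting nanoparticles. Possibly it just builds a deeper film of surface liquid, giving particles farther to travel. In both cases, an incidental quantity could pass for biology. Now to your question.

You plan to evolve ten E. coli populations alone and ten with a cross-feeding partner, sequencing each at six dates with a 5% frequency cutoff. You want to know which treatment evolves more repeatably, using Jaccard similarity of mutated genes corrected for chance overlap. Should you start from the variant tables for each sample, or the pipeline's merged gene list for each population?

Take the tables. Jaccard similarity divides shared genes by all genes hit, so anything private to one population lowers it. Mutations glimpsed on a single date, whether errors or short-lived variants, are your liquid film. Whichever treatment collects more will look less repeatable, even if its lasting changes match just as well.

Your cutoff admits anything that briefly tops 5%, and chance overlap is far too small for its subtraction to help. Count each mutation's detections before merging into genes, then build one set from everything and another from mutations seen at least twice. Test the treatment difference in both by permuting population labels. Report both, and rest claims about lasting change on the second.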